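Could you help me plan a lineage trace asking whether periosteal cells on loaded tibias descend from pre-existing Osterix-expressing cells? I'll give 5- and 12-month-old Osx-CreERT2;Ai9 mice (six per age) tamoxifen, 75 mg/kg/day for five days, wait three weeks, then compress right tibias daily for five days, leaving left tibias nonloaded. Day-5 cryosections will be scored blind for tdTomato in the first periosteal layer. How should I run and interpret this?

The trace depends on labelling ending before loading begins. Ai9 recombines readily, so some tamoxifen-independent labelling is plausible. However, leak before loading still marks cells that had already expressed Osterix. To make recruits look pre-existing, it would have to label a large share of them within five days. Leak that fast would also label osteoblasts almost completely in untreated adults, whereas background generally accumulates slowly. A few loaded, oil-only mice at each age will show its size.

Tamoxifen and its oil vehicle also do more than deliver a pulse. Oil can act as a depot and prolong recombination, but three weeks allows many half-lives of clearance at this dose, making substantial new labelling unlikely. Tamoxifen also alters bone turnover, but both tibias share that exposure, and a change in response size would not falsify ancestry.

Compression itself can injure tissue and provoke woven bone, potentially recruiting different cells. Forces should therefore be calibrated to comparable strain at each age, with woven and lamellar regions scored separately. Brief formaldehyde fixation, EDTA decalcification and cryosectioning preserve tdTomato, and leaving some muscle attached protects the periosteum.

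The design can proceed with those controls. Score tdTomato-positive cells as a fraction of nuclei in the first layer, and per unit bone surface, at matched sites in both tibias. Adding EdU during loading will identify cells that divided. The likeliest result at both ages is that most surface cells remain labelled after loading, possibly with a weaker response at 12 months. A maintained labelled fraction with increased cell numbers or EdU uptake supports descent from pre-existing Osterix-lineage cells. A fall relative to the left tibia would suggest recruitment of unlabelled cells, although these could include Osterix-expressing cells missed by the pulse.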